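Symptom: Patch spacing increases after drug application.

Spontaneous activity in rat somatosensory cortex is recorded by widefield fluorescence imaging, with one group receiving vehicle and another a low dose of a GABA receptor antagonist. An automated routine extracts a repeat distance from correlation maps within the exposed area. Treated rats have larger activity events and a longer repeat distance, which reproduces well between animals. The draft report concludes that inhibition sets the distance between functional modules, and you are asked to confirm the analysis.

Explanation: Larger events can turn a correlation map into a nearly flat sheet that ends at the analysis mask. A wavelet routine still reports a repeat distance, apparently by fitting that boundary. Comparing drug with vehicle cannot distinguish this from wider spacing.

Decisive check: For every rat, make a map of constant correlation inside that rat's mask and process it exactly as you do the data. Where mean subtraction would erase it, use a smooth decay without periodicity and add matched noise. The artifact is not well characterized in this preparation, so its size must come from your own masks.

Full procedure:

1. Reprocess with a generous passband, such as 0.05–3.2 mm. A tight band can itself make maps look periodic.
2. Examine the maps for regularly recurring patches. Correlation plotted against distance should pass through a trough and rise again if modules repeat.
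3. Analyze real maps from a grid of seeds, and the flat controls, with Morlet wavelets (k = 7, 24 orientations, 0.005 mm increments spanning the expected distance). Take each rat's mean best local wavelength for each.
4. Test data against control, paired by rat, separately for drug and vehicle. State both values and the confidence interval for their difference.
5. Transfer the treated rats' masks to unmistakably modular maps and confirm that the known spacing is recovered.

Outcome: Treat the drug effect as a spacing change only when both groups have recurring patches and differ from their controls. For any group that fails, write that modular spacing could not be established in spontaneous activity. Avoid claiming that the drug abolished modules, since large events may conceal them or their spacing may equal the control value. Widefield signals also blur intermingled cells together. Two-photon correlations that are high for both close pairs (under 100 µm) and distant pairs (300–400 µm) would support widespread coactivation.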